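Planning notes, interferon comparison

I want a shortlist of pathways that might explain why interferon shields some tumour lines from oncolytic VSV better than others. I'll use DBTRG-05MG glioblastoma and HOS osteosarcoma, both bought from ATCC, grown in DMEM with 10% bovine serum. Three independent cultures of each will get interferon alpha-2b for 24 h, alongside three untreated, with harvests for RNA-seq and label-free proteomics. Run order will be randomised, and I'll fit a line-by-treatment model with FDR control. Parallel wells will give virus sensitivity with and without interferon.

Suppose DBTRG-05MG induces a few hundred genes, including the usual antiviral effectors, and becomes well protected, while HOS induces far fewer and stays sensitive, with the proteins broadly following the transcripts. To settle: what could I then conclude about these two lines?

Let's follow the signal from the interferon we add. It enters the same medium for both lines, where some may stick to plastic or be consumed. For that to explain the gap, HOS would have to lose most of its dose before signalling began. That is unlikely at ordinary doses and comparable densities, since serum limits adsorption and receptors signal within minutes.

Next, signalling becomes RNA, which can decay before we harvest. Could HOS respond early and then shut down, or already express these genes so strongly that little induction is possible? Our untreated samples reveal the baseline, and antiviral proteins generally outlast their transcripts. A substantial hidden response should therefore leave protein and protection behind, and we see little of either.

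RNA then becomes protein. Secreted products leave with the medium, and scarce or membrane proteins may escape extraction or detection. That trims our shortlist, but cannot produce the matching RNA difference. Finally, the virus wells test function independently, with untreated wells accounting for each line's starting susceptibility.

We can therefore conclude that, at this dose and time, DBTRG-05MG mounts a broader, protective interferon response, while HOS responds weakly and remains susceptible. The line-by-treatment hits give us a sound shortlist, with the differentially induced antiviral effectors and upstream IFNAR–JAK–STAT signalling as leading candidates. Identifying which component causes the difference would take knockdown or rescue, and the conclusion applies to these two lines, without extending to glioblastoma and osteosarcoma generally.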